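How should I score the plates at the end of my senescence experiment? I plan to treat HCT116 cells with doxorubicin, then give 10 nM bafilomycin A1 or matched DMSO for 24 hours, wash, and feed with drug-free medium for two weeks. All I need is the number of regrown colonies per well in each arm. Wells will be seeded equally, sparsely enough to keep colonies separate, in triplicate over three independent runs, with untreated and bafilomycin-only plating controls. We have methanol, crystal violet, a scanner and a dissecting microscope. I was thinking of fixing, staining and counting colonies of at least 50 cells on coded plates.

After doxorubicin, many HCT116 cells will remain attached as large, flat, arrested cells, and they will take up crystal violet well. That would trouble me if the readout were stained area or eluted dye, since persistent senescent cells would contribute signal without having regrown. A threshold of 50 cells avoids this. It requires roughly six doublings from a single founder, and the dissecting microscope will distinguish a compact colony from a few giant cells covering the same area.

Merging is the next thing I would worry about over two weeks, because these cells grow quickly once they resume dividing. But the wells are being seeded sparsely enough to keep colonies separate, and equal seeding makes the counts per well directly comparable. Borderline colonies will still call for judgement, although with coded plates that judgement cannot systematically favour either arm.

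Could bafilomycin reduce colony formation regardless of senescence? It could, and the bafilomycin-only wells, set against the untreated ones, will show how much. Matched DMSO covers the solvent, and both arms go through the same wash, so handling losses should be shared. If bafilomycin makes damaged cells die or detach, that is part of the effect being measured.

An endpoint count cannot tell me whether a colony came from a cell that escaped senescence or from one that never fully arrested. Nor does it separate killing from a delay long enough to keep a colony below the threshold. Those distinctions would matter for a claim about mechanism, but the stated need is the number of regrown colonies, and time-lapse imaging or marker staining would not make that number more accurate. Three independent runs will show whether a difference repeats, with the triplicates averaged within each run.

I would score the plates exactly as proposed. Fix in methanol, stain with crystal violet, scan, and count colonies of at least 50 cells on coded plates, using the microscope for those near the threshold.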